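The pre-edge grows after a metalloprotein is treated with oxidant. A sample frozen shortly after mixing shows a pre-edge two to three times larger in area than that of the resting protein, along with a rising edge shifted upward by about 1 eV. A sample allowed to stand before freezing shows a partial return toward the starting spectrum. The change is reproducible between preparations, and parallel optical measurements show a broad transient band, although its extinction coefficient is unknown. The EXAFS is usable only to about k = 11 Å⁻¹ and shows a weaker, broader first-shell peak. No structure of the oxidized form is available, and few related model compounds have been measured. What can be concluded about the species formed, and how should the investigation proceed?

The oxidant most likely produces a transient, higher-valent species with a less centrosymmetric metal site. A short metal-oxo bond is a good working hypothesis, but an oxo bridge, ligand loss or distortion could also strengthen the pre-edge, and a 1 eV shift does not fix the oxidation state.

The sample is probably a mixture, so the pure intermediate may differ more than it appears to. The weak first shell could reflect that mixture or unequal bond lengths, and need not mean fewer ligands. These EXAFS data cannot resolve distances less than about 0.15 to 0.2 Å apart.

Establish the intermediate's fraction first. Follow the optical band by stopped flow, vary the oxidant concentration to maximize it, and freeze matched samples at four or five times. Quantify them by EPR or, for iron, Mössbauer spectroscopy. If one component tracks both band and pre-edge, you can estimate its extinction coefficient and extract its XAS spectrum by subtraction. Collect at 10 to 20 K on fresh spots, checking for photoreduction.

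Then try resonance Raman with oxygen-18 labeling to distinguish terminal oxo, bridged and peroxo species. If that fails, extend the EXAFS toward k = 14 Å⁻¹ on the richest sample and compare candidate structures using calculated pre-edges, calibrated against the resting protein.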